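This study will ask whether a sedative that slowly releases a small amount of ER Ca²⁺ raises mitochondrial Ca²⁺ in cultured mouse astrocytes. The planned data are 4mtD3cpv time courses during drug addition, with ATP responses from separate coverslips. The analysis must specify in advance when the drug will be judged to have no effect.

Traces reflect both the Ca²⁺ change and the probe's detection limit, so a large ATP response cannot validate a flat drug trace. In a cardiac line, slow leaks can raise mito-R-GECO1 fluorescence without moving 4mtD3cpv, probably through greater sensitivity, although pH could contribute. Astrocytes may share this risk. We will therefore repeat flat recordings with mito-R-GECO1, normalize to baseline, subtract time-matched vehicle and monitor matrix pH. Resting comparisons will remain ratiometric. Rises that pH cannot explain will count as uptake. We will report no detectable transfer only if both probes stay flat across doses with verified ER release.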